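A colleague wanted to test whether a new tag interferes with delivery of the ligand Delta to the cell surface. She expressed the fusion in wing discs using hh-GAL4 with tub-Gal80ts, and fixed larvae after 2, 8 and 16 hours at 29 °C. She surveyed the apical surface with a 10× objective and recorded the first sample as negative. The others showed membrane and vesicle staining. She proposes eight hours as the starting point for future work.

Surveying the surface and waiting for broad staining is customary, but it can overlook the earliest protein. After two hours without Gal80ts repression, tagged Notch can already occupy perinuclear endoplasmic reticulum puncta in isolated cells. Delta may behave similarly, though that needs checking.

She should reimage her first slide at high magnification through the entire epithelium, comparing posterior with anterior. If single cells appear, she should repeat that pulse, confirm the location with Calnexin, and fix hourly after returning larvae to 18 °C. This would follow delivery within individual cells. If none appear, she should lengthen the pulse gradually.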